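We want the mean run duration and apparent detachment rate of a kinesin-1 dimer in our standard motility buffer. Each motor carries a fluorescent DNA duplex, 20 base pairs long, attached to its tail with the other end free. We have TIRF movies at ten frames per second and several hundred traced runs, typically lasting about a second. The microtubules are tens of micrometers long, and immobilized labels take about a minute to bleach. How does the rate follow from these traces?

A visible run ends when the motor escapes the microtubule, so first consider whether the attached DNA changes escape. A large, freely trailing cargo can do so without appreciable drag. Kilobase DNA slows diffusion and probably lets a detached motor rebind unseen. If it rescues a fraction p of escapes, the mean becomes τ_bare/(1 − p). For kinesin-1 with 3 kb, a tentative allowance is 35-50% extra duration.

This duplex has 20 base pairs and is about 7 nm long, which is small beside the motor. The complex diffuses almost as fast as the motor alone, so the added p is effectively zero and the ordinary analysis applies.

Suppose a walking motor has a constant chance k dt of leaving in each short interval dt. The surviving fraction S obeys dS/dt = −kS, giving S(t) = exp(−kt) and a mean duration τ = 1/k.

Very short runs cannot be traced reliably, so only those lasting at least t₀ are retained. Because an exponential has no memory, their density is k exp[−k(t − t₀)]. For n complete runs, the log likelihood is n ln k − kΣ(tᵢ − t₀). Setting its derivative to zero gives τ = mean(t) − t₀.

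The procedure follows directly.

1. Choose a cutoff you can detect consistently, such as three frames, and discard shorter events.

2. Subtract the cutoff from each remaining duration and add up the results.

3. Divide by the number of runs that ended in an observed departure. Runs interrupted by the end of a movie or microtubule contribute time but no departure.

4. Take k = 1/τ, and bootstrap the runs for a 95% interval.

5. Compare the survival curve with the fitted exponential. Bleaching is about sixty times slower than departure, so it contributes only about 2% of the rate.

Report τ and k as the motor's unloaded values in this buffer, with no cargo correction.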